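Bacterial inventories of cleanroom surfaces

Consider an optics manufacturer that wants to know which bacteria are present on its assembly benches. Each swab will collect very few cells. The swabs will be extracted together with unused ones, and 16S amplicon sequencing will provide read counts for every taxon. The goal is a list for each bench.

Most analysts would first delete whatever the unused swabs contain. Many contaminants survive this, because minor ones appear only intermittently. Instead, divide a blank extract before PCR. If its replicates share a dominant contaminant, accept taxa that outnumber it within each sample. Drop those under 20% of its abundance, sacrificing some real ones, and call intermediate taxa likely only if every blank lacks them. That percentage is not established for all kits or communities, so calibrate it on your blanks. Lacking such a contaminant, measure load. If it is low, replicate the PCRs and retain only repeatable taxa unexplained by controls.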